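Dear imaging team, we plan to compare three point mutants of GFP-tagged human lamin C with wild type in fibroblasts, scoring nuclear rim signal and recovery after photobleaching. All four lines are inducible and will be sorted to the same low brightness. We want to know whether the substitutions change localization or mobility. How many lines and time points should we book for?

Unequal expression is the customary worry, but your sorting takes care of that.

Before counting sessions, we asked whether anything besides assembly could hold your protein still. When two mechanisms sustain one readout, damage to either can go unseen. In B-type lamins, a farnesyl lipid attaches the protein to the membrane, so a poorly assembling mutant can look normal in both location and mobility. Those experiments need a second, anchorless set of constructs.

That lipid, however, is added only to a C-terminal CaaX motif, and lamin C has none. Your four lines are therefore enough. Book imaging at 24 and 48 hours after induction, and score about 200 cells per line each time. Reserve bleaching time for rim and nucleoplasm separately, and compare each mutant with wild type in the same compartment.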